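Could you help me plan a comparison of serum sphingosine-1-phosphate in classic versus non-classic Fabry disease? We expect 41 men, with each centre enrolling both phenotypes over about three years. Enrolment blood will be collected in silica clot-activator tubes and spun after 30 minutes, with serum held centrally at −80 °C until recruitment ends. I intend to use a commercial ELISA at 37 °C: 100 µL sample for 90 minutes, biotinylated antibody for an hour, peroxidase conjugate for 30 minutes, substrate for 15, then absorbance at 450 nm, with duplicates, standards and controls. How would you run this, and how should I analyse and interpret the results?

Serum S1P comprises the circulating pool, carried mainly on HDL and albumin, plus S1P released by platelets during clotting. Its concentration is therefore largely set before the serum leaves the cells, which makes your fixed 30-minute clotting time valuable.

Could three years in the freezer change it? Once serum is separated and held at −80 °C, enzymatic production and breakdown are negligible, and S1P is chemically quite stable. To create a group difference, drift would have to be substantial and one phenotype stored systematically longer. With both enrolled throughout and stored together, that is no reason to alter your plan.

Keep clotting temperature and centrifugation uniform, record haemolysis, and freeze single-use aliquots. Assay everything blinded with one kit lot. Your 82 sample wells plus standards and controls will need two plates, so balance phenotype and centre across them and include a shared serum pool. Establish dilution linearity and spike recovery first, ideally checking specificity against LC-MS/MS. Fit a four-parameter logistic curve and repeat duplicates with a CV above about 15%.

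Analyse log concentrations with one value per man, reporting the geometric mean ratio and its 95% interval, then adjust for age and treatment status. With roughly equal groups, you have about 80% power for a difference of 0.9 standard deviations. A clear difference would indicate that serum S1P is associated with phenotype, while a null result would leave smaller differences possible.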